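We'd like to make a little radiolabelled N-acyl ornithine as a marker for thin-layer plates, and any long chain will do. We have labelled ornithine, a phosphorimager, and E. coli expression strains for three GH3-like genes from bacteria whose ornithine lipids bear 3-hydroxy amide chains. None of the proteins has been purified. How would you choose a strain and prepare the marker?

Making a compound with a borrowed enzyme means getting two things to it, and so far you have arranged only the labelled one. When the other is left to the host, yield can vanish however good the enzyme is.

Your second ingredient is free fatty acid. If you just grow the strains with label, even an active GH3-like protein may give you nothing recoverable, and you would waste isotope and write off a useful strain. Too little free acid in E. coli is the suggested explanation, but it remains unproven.

Try all three as crude lysates, beside an empty-vector extract. For each reaction, dry 100 µL of 0.1% Triton X-100 with 10 µL of 200 mM fatty acid, take it up in Tris, and sonicate for 20 minutes. Bring it to 200 µL with 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and 35 µM labelled ornithine. After 30–60 minutes at 30°C, add 500 µL methanol and 250 µL chloroform and finish a Bligh–Dyer extraction.

Compare palmitate with the 3-hydroxy acid in separate tubes. Copying the natural chain can give much less signal, though your homologues may have other preferences. Prepare the marker from whichever pairing of lysate and acid gives the strongest spot missing from the control.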